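A microbiologist would assume that a buffer just holds pH. Yet I read that Bacillus makes far less lipopeptide in concentrated MES than in MOPS at the same starting pH, possibly because of MES itself or a contaminant. Acidity gets the blame.

Enzymologists trust DMSO similarly. In an assay where product pushes a dye out of a hollow host molecule, this solvent, though a poor guest, is numerous enough to do the pushing first, and wells start dim. In both cases, something plentiful and supposedly passive takes part.

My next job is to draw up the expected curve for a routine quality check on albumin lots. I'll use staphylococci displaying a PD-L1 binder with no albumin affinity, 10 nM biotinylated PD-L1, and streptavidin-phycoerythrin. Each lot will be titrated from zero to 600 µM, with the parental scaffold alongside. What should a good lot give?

I was about to draw a horizontal line, but that assumes that a component in vast excess does nothing, just as with MES and DMSO. Those two would suggest a drop. They share no known mechanism with my assay, however, and the sparse evidence here points upward: binders can gain signal at hundreds of micromolar albumin, while non-binders stay put. The reason is unknown. Demanding flatness could make me reject good lots, with no warning from the parent.

I can't dilute away the material under test, so I'll measure the baseline. An unrelated PD-L1 binder that also lacks albumin affinity goes into every step, including several high concentrations. I'll allow for a shared rise over flat negatives, and investigate if the negatives rise or the two binders diverge.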